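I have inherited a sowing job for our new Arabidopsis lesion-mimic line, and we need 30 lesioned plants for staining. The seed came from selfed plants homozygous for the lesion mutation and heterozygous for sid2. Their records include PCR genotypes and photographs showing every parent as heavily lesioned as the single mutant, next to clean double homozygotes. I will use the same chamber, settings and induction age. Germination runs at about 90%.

The natural first move is to treat sid2 as recessive and expect three quarters of the family to form lesions. Is there any reason not to?

That expectation fails when one suppressor copy already prevents cell death, as sid2 does in atips1. The heterozygous half of the family then joins the clean class, leaving only a quarter lesioned. But my parent plants were confirmed heterozygotes, and they were fully lesioned in this background under the conditions I will use. Only the double homozygotes were clean. Suppression is recessive here, so the ordinary calculation stands.

I therefore take p = 1/4 + 1/2 = 0.75. For roughly 97.5% confidence, I want Np − 2√(Np(1−p)) to reach 30. With 48 plants, that is 36 − 6, exactly enough. Dividing by 0.9 for germination brings me to 54 seeds.

I will sow those with the usual single-mutant controls, stain 30 lesioned plants, and expect the clean quarter to be double homozygotes.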